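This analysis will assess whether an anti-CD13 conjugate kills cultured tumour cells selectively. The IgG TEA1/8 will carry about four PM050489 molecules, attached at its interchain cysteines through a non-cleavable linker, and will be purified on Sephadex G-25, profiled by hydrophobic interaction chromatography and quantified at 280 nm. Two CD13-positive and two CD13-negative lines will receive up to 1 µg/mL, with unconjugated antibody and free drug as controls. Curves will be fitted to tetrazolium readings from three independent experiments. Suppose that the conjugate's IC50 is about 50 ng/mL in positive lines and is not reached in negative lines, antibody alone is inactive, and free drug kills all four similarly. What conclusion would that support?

Cysteine conjugation and this style of testing were developed for IgGs carrying potent, fairly hydrophobic tubulin inhibitors. They rely on the antibody still binding after modification, being internalised and releasing an active product. Your materials fit that pattern, but it is fair to ask whether the drug and linker could impair CD13 binding. The interchain cysteines lie well away from the binding loops, and four drugs is a moderate load, so a large loss is unlikely. Weaker binding would also reduce potency, and could not create the difference between your positive and negative lines. An IC50 of 50 ng/mL, about 0.3 nM antibody, indicates that ample binding and delivery remain.

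The cleanup assumes that free drug separates from protein on G-25, and a hydrophobic payload can partly travel with the antibody. However, free drug affects all four lines similarly, so enough carryover to explain the result would have hit the negative lines too. Likewise, reading concentration at 280 nm assumes that protein dominates the absorbance. Any contribution from the payload would shift the absolute IC50 modestly and equally in every line, leaving the selectivity unchanged.

Your results would support the conclusion that the conjugate is potently and selectively cytotoxic to the CD13-positive lines in culture, with a window of more than twentyfold. Report the negative lines as IC50 > 1 µg/mL. The inactive antibody shows that the payload is needed, and the free drug shows that the negative lines are not simply resistant to it. The likeliest explanation is CD13-mediated uptake followed by lysosomal degradation, releasing an active drug-linker fragment. Tetrazolium readings combine death with growth arrest, so describe the endpoint as reduced viability. Competition with excess TEA1/8 or a CD13 knockout would confirm target dependence directly, but the selectivity conclusion stands on the controls you have.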